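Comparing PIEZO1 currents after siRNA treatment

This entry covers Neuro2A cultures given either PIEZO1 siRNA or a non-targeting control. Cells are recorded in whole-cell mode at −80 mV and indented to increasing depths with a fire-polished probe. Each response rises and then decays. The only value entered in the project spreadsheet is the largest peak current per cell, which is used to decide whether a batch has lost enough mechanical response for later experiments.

Use the standard poking assay. Caution is needed when decay under a held probe is taken as inactivation, because the cell relaxes and channels probably deactivate, which can hide a defect. Such work needs pressure clamp even for negatives. Labs have had mixed results on this, so check both stimuli if you take up kinetics. This project uses only the peak, which is reached before the later decay and is well measured by poking.

1. Keep probe speed, angle and depth increments the same in both groups, because each can affect amplitude.
2. Measure depth from first contact, so that cells of different heights receive comparable stimuli.
3. Wait about ten seconds between pokes, so that channels can recover.
4. Subtract the baseline and divide the largest peak by cell capacitance, to allow for cell size.
5. Include healthy cells that give no response, because excluding them would understate the knockdown.
6. Compare with controls recorded on the same day, since cultures vary, and report the reduction in poke-evoked peak current density.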